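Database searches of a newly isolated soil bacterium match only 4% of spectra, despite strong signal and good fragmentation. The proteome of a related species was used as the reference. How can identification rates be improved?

The reference proteome is the likeliest problem, and the best fix is to sequence the isolate. One amino acid substitution usually prevents a peptide from matching, and at 90% protein identity only about a fifth of 15-residue peptides remain identical. A short-read draft genome is inexpensive and sufficient. Assemble it with SPAdes, annotate it with Bakta or Prokka, add common contaminants and search the existing files again. Something like 30 to 50% of spectra identified would be a reasonable expectation for a good Orbitrap DDA run.

While waiting, rule out the second possibility, which is a mismatch between the search settings and the sample. Run one file through an open search in FragPipe, then a semi-tryptic search. A dominant mass shift suggests a missed modification, such as incorrect cysteine alkylation or carbamylation from urea, while many semi-tryptic hits suggest endogenous proteolysis. Check the precursor error too. Typical settings are 10 to 20 ppm for precursors, 20 ppm for Orbitrap fragments or about 0.5 Da for ion trap fragments, and two missed cleavages.

The third possibility is that much of the signal isn't from your organism's peptides. Mostly singly charged ions in ladders 44 Da apart indicate PEG or detergent, which calls for a fresh preparation with SP3 cleanup. Casein or yeast peptides indicate medium carryover, so wash the cells better or use defined medium. Restreak the isolate to check its purity as well.

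The quickest way to distinguish these is de novo sequencing of one file with Casanovo, Novor or PEAKS. Many confident sequences that nearly match the reference point to divergence, exact matches that the search missed point to settings, and few convincing sequences suggest non-peptide material.

If genome sequencing isn't possible, use the 16S sequence to choose several of the closest available proteomes, merge them, remove duplicates and supplement the search with homology matching of de novo peptides. Keep the false discovery rate at 1%, and expect a bias towards conserved proteins.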